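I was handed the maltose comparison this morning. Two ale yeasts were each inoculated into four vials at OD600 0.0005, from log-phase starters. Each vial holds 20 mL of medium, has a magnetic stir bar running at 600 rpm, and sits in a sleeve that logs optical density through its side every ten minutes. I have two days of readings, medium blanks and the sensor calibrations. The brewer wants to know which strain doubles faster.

That inoculum makes me pause. In a motionless microplate, so few yeast would land far apart and grow into separate microcolonies. A beam passing through part of the floor would then give a different curve for each well, however closely the founder counts matched. There I would start near 0.01 in 200 µL to get a lawn.

These vials are stirred throughout, though. The cells stay suspended, and the light crosses liquid that represents the whole culture. There is no colony pattern for it to sample. Each vial also received something like a hundred thousand cells or more, so counting noise is negligible. I have no reason to ask for a denser repeat.

I'll do the ordinary analysis. I will subtract blanks, apply the calibrations, and plot ln(OD) against time. For each vial, I'll fit the straight stretch above the detection limit and calculate doubling time as ln(2) divided by the slope. Then I'll report the difference between strains with a confidence interval, treating vials as the replicates.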